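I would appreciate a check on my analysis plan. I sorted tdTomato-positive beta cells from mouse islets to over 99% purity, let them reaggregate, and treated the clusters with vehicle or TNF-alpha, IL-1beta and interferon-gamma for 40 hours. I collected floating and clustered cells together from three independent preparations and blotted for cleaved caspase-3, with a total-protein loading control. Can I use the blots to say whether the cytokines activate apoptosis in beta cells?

Your clusters were built from sorted beta cells, so the lysate has essentially one cellular source. Attribution becomes a problem in intact islets, where cytokines, or streptozotocin slightly above its selective dose, also kill non-beta cells and survival must be counted by type. Here there is no appreciable second population to contribute the band.

Go ahead with ordinary densitometry. Normalize cleaved caspase-3 to total protein within the linear range, and compare treatment with vehicle within each preparation. A consistent increase supports apoptotic activation in beta cells under these culture conditions.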